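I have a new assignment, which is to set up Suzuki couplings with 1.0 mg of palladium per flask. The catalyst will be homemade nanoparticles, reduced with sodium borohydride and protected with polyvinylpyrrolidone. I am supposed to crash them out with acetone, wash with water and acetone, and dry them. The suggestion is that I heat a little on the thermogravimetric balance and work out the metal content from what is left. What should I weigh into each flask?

I need palladium per milligram of powder, and a residue includes everything that won't burn. With silver, this same preparation leaves sodium borate in the washed powder, and it can reach very roughly a quarter of the crystalline mass. Whether palladium holds on to it too is unsettled, and I can't borrow that number. If it does, the residue would read high and every flask would be short of catalyst.

So I'll get an X-ray diffraction pattern, using Cu Kα from 4 to 90° 2θ, and compare the low-angle peaks with tincalconite and borax, both sodium borates. Given a match, my first attempt at cleanup will be dialysis against water, followed by another scan and a look for aggregation or losses.

The measurement I really depend on is the metal assay, since even a clean pattern misses polymer and noncrystalline salt. I'll digest a weighed portion of the finished powder in aqua regia in the hood and measure palladium by plasma emission spectroscopy. Palladium found over portion mass gives the fraction, and each flask gets 1.0 mg divided by that.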